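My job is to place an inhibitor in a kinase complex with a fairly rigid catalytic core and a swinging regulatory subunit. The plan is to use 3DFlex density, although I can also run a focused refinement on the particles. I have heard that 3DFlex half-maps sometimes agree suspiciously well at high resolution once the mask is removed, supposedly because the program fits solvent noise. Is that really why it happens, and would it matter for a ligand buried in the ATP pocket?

The effect itself is real. Some 3DFlex reconstructions show spurious high-resolution correlation in the unmasked half-map FSC while the tightly masked curve looks fine. I should be slower to accept the explanation. Overfitting of background noise that the mask then removes is the best guess, but an edge or interpolation artifact outside the mask could look similar. Neither idea is firm enough to assure me that fine detail in the pocket is safe. The effect occurs in the eIF3 core of the closed human 48S complex, and my kinase may or may not behave that way.

First I will run the focused refinement on exactly the same particles. For both reconstructions, I will plot unmasked and tightly masked FSCs to Nyquist, since the masked curves alone would conceal the warning. I am looking for a plateau or rise confined to the unmasked 3DFlex curve, and for the resolution at which it starts. Then I will compare the densities, particularly at the regulatory subunit. An affected map can still show a moving part much better, so I would not throw it away.

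If the pattern is there, I will low-pass filter the 3DFlex map a little coarser than that subunit's local resolution, keeping well away from the onset. With a subunit at 7 Å and an onset near 4.5 Å, I would choose 8 Å. Only that subunit gets built into the filtered map, starting from a known or predicted structure. I will build everything else into the focused map and refine the complete model against it. I cannot claim that this beats refining wholly against 3DFlex, but it is a practical way to proceed.

An 8 Å map cannot define an inhibitor's pose. So, with clean unmasked curves, I will fit the inhibitor in whichever map shows it better. If only 3DFlex has the extra correlation, I will fit it in the focused map, as far as that density supports.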